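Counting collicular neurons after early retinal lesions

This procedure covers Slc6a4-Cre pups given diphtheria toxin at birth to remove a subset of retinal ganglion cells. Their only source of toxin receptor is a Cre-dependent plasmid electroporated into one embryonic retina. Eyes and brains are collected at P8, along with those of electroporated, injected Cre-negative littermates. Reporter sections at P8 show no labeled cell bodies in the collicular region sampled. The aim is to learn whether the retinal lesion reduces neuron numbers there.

An endpoint reporter can mislead when every cell inherits the conditional receptor allele, because early Cre activity may leave cells vulnerable without leaving them lastingly fluorescent. Here the receptor gene was placed only in the eye. Collicular neurons cannot express it, whatever their Cre history, so the ordinary endpoint comparison is appropriate. No newborn reporter map or daily death series of the brain is needed.

1. Count ganglion cells in the treated retina, because electroporation efficiency, and therefore lesion size, varies between pups.
2. Select matched levels of both superior colliculi and keep the sides separate, because each receives a different share of that eye's axons.
3. Count neurons by layer in fixed-width strips, blind to genotype. Spanning the full depth prevents thinning from concealing a loss.
4. Calculate 100 × lesioned count / Cre-negative count for each side and layer. These littermates account for surgery and toxin exposure.
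5. Summarize by animal, since sections from one pup are not independent. Interpret a reliable deficit as secondary to the retinal lesion.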